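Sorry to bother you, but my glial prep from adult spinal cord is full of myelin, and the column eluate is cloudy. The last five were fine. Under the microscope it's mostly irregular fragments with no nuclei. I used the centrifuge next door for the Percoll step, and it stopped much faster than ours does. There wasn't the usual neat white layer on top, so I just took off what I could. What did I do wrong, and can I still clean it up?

Most likely that centrifuge had its brake on, and the sudden stop mixed the myelin layer back into your cells. It's an easy thing to miss, and you can probably rescue the prep if it's fresh and has stayed cold.

1. Dilute the eluate in cold buffer and pellet at 300 × g for 10 minutes.
2. Resuspend in your usual Percoll mix, typically 30% isotonic Percoll.
3. Repeat your normal spin, or use about 700 × g for 15 minutes, with slow acceleration and the brake off. Use your own centrifuge if possible, and match g rather than rpm, since rotors differ.
4. Remove the white layer completely first, then the remaining Percoll. Transfer the pellet to a clean tube, because myelin clings to the walls.
5. Wash in plenty of buffer and count live, nucleated cells. If needed, strain and repeat the selection on a fresh column.

Keep the original flow-through if you still have it, as a clogged column can separate poorly. If no layer forms with the brake off, remake the Percoll. Avoid myelin removal beads if your cells already carry selection beads, because both would stick to the column.

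Expect to lose some cells. They should be usable for staining or culture if viability is good, but flag the extra handling for expression work.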